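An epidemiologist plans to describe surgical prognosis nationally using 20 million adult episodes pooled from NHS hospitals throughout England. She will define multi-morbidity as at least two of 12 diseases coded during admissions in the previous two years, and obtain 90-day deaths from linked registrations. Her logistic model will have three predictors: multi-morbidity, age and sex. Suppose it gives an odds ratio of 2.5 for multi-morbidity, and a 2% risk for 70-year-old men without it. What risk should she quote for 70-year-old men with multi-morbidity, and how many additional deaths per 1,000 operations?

We start by putting the baseline on the scale the model uses. A 2% risk is odds of 2 to 98, or 0.0204. Multiplying by 2.5 gives odds of 0.0510, and converting back gives 0.0510 divided by 1.0510, or 4.85%.

Now, could pooling hospitals mislead us? Patients in one hospital share staff, practices and a catchment, so their outcomes may be correlated. Correlation alone mainly makes the confidence interval too narrow, and with 20 million episodes even a severalfold widening would hardly affect the quoted figure. To manufacture an odds ratio of 2.5, multi-morbid patients would have to be heavily concentrated in hospitals with severalfold higher mortality for other reasons. Specialist centres do differ, but general hospitals all treat plenty of both kinds of patient, so we'd expect a modest contribution. More importantly, she is describing prognosis across England. Where these patients are treated is part of that national picture, so we don't need to remove it.

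We should also ask whether one odds ratio fits every age. The relative effect of multi-morbidity is often larger in younger people, and her model has no interaction term. However, 70 is close to the ages that supply most of the deaths, so the common estimate should be a reasonable approximation there. Even an odds ratio of 2.3 or 2.7 would only move our risk to about 4.5% or 5.2%.

She should therefore quote a 90-day risk of about 4.9% for 70-year-old men with multi-morbidity. That is about 49 deaths per 1,000 operations against 20, or roughly 29 additional deaths per 1,000. We would present this as a national average difference in prognosis across the operations these men undergo, without implying that multi-morbidity itself causes every extra death, and use hospital-clustered standard errors for the interval.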